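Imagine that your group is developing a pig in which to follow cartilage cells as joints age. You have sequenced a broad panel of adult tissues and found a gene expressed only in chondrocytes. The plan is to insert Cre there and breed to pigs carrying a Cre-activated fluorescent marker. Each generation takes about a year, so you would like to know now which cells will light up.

Answering "only cartilage" could miss labeling in every organ, because cells inherit recombination from their embryonic ancestors. In mice, BCMA belongs to antibody-secreting cells in adulthood, and a direct reporter agrees. Yet constitutive BCMA-Cre marks the entire body, probably because the gene fires briefly at four to eight cells. So examine your pig gene at each individual stage, from oocyte until after the embryo attaches to the uterus. If it appears early, allow for widespread labeling and consider an inducible Cre. Then let your first litter test the prediction.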